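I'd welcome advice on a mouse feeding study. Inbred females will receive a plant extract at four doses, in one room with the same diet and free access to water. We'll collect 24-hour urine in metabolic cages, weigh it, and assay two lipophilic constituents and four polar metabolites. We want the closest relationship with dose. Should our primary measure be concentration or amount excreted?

The second option adjusts for differences between samples that you've already worked to make alike. The less variation remains for an adjustment to remove, the more its own measurement error matters.

Your controlled room and all-day collection probably limit differences in dilution. Mice also produce so little urine that a few drops stranded on the funnel are an appreciable share of it. Multiplying by the recovered volume could therefore loosen the dose relationship and make you overlook a useful marker.

I'd choose concentration. In similarly kept rats, conversion to amount can weaken the fit for most of a mixed pesticide panel, and being polar earns a metabolite a small improvement at most. That evidence is limited and may not carry over to mice, particularly if evaporation concentrates your small samples unevenly, so keep the weights and check. First look for a dose effect on volume. Next, fit both measures in the same mice, analyte by analyte, and bootstrap animals within dose groups for an interval on the R² difference. Move to amount only where that interval lies convincingly in its favour.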